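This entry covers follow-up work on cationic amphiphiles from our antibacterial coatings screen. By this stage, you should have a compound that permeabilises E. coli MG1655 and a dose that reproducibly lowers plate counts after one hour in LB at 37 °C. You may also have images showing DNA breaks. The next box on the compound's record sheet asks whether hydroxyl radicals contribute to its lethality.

A hasty entry of "no rescue by dipyridyl, so no radical involvement" could describe cells whose radical signal actually went up. This chelator can be harmless alone yet worsen the signal, DNA breaks and killing when a membrane-active compound is present. Experience across laboratories is mixed, so check every hit as follows.

1. Split at least three independent cultures into solvent and amphiphile arms, each with 0, 250 and 500 µM dipyridyl. Two chelator doses help reveal a trend in either direction.
2. Plate every sample and measure hydroxyphenyl fluorescein (HPF) by flow cytometry, with no-dye controls for background. Never skip the combination tubes. Only they show whether suppression occurred, however well dipyridyl behaves alone or against other stresses.
3. Calculate log10(solvent count / amphiphile count) at each chelator dose. Matching doses keeps the chelator's own effect on growth out of the killing estimate.
4. Read fluorescence and survival together, because survival alone is ambiguous. Record "radicals may contribute" if signal and killing both drop. Record "probably not required" if the signal reaches baseline and killing continues. Record "inconclusive" if the signal stays up or rises. Flag extra killing as a chelator interaction, and remember that unchanged killing might hide offsetting benefit and harm.
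5. Compare counts and HPF with and without oxygen, leaving out dipyridyl. Do this even after a rescue, because chelation has other effects and HPF is not fully specific. Use anaerobic starters and oxygen-purged medium, and verify that an obligate aerobe fails to grow, since residual oxygen would spoil the comparison. Full killing without oxygen means reactive oxygen is not required, though a contribution in air remains possible.
6. Accept the usual reading when suppression is demonstrated and the anaerobic result agrees. If you have only unchanged counts, enter "Killing unaffected by dipyridyl; suppression unverified; radical contribution unresolved" so that nobody mistakes it for a negative.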